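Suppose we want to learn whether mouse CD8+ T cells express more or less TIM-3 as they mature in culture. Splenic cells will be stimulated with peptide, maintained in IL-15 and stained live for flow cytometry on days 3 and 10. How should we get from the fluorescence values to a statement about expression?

The cells are intact, so signal S is proportional to total TIM-3 per cell, T, times the exposed fraction, f. Hence:

S(late)/S(early) = T(late)/T(early) × f(late)/f(early).

A shrinking fraction can therefore hide a growing total. That fraction does shrink in human CD8+ cells expanded in IL-2 after CD3/CD28/CD2 activation; in mice, it is a risk to check.

Obtain T independently by immunoblotting equal cell numbers from each stained harvest. Dividing by actin introduces another variable, so retain the per-cell value. Report S and T separately, and use flow for direction if they agree.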